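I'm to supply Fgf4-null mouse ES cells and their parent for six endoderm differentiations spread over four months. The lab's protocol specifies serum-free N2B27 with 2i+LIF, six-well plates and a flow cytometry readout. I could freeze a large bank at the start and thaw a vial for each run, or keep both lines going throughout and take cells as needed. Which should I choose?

What separates these options is how long a mutant must keep dividing in a lean medium chosen for its parent. A healthy first week says little about that. Neither does a pathway diagram, which shows only the dependencies someone has thought to draw.

I'm tempted to reason that 2i blocks MEK, so losing FGF4 upstream can't matter. But if growth fell away in the second month, continuous culture would give me vigorous mutants for early runs and struggling ones for later runs. I might read that drift as variable differentiation.

Fgf4-null cells can in fact proliferate much more slowly in long-term serum-free 2i+LIF, MEK inhibitor notwithstanding. The reason hasn't been worked out, and I can't say when it would begin in our clone.

So I'll bank early. Building the bank takes several passages too, which means the medium has to change as well. From the first thaw, the mutant goes on fibronectin in 2i+LIF with 10% fetal bovine serum, and each later vial will recover in the same medium. I'll treat the parental controls alike and set splits from counts. Because serum supplies signals that could mask the cells' own, every run will begin with at least one full day back in serum-free 2i+LIF before I induce differentiation.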